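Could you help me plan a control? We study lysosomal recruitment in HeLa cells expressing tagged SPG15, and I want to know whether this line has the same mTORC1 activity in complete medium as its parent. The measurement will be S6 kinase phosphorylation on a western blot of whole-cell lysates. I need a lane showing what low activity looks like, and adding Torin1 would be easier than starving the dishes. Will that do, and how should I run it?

Yes, use Torin1. Swapping it for starvation causes trouble when the question is which proteins sit on lysosomes. In cultured human cells, starvation recruits the AP-5/SPG11/SPG15 complex there, and Torin1 drives it off. You are measuring phosphorylation of an mTORC1 substrate in whole-cell lysate, however, and your control only has to switch the kinase off. Torin1 does that directly, wherever SPG15 ends up.

1. Seed two wells of each line at equal density, so that they are about 70% confluent at harvest. Keep them on the same feeding schedule.

2. Add 250 nM Torin1 in complete medium to one well of each line, and the matching volume of DMSO to the other. Incubate for 1 h at 37°C.

3. Put the plate on ice, rinse quickly with cold PBS, and lyse in buffer containing protease and phosphatase inhibitors.

4. Clear the lysates, measure their protein concentration, and heat equal amounts in SDS sample buffer.

5. Load about 20 micrograms per lane, with all four samples on one gel, and transfer to a membrane.

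6. Block the membrane and probe for S6 kinase phosphorylated at Thr389 and for total S6 kinase. Image within the detector's linear range.

7. Subtract background and divide the phosphorylated signal by the total signal for each lane. Expect the phosphorylated band to be faint or absent after Torin1.

8. Repeat on three separate days, expressing each day's ratios relative to the parental DMSO sample.

Compare the two DMSO samples to see whether the tagged line differs from its parent, and present the Torin1 lanes as your low-activity reference.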